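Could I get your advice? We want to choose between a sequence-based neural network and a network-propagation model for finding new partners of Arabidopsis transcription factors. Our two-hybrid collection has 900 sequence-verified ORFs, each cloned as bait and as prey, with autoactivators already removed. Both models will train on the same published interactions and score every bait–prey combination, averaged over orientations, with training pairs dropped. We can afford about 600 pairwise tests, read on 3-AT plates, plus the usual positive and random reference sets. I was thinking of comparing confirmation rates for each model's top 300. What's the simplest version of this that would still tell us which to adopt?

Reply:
You want new partners, so I would first ask whether every confirmed prediction would give you one. Each ORF is both bait and prey, which means that scoring every combination includes 900 proteins paired with themselves. Dropping training pairs removes only the published ones. They are a tiny share of roughly 405,000 unordered pairs, but enough to fill a top 300 three times over.

Many transcription factors work as homodimers, so a self-pair is a much better bet than an arbitrary pair. A sequence model could learn to reward identical inputs, while propagation might favour or ignore them depending on its implementation. Real homodimers would grow on 3-AT with your reference sets behaving perfectly. One model could therefore win while finding hardly any partners. I can't tell whether either does this, but counting the self-pairs in each list will show you.

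Remove self-pairs from both rankings, then take each model's top 300 unordered pairs. Test each in one random orientation alongside your references. Adopt the model with the clearly higher confirmation rate, or the more convenient one if they are within sampling error. If homodimers also interest you, compare those separately.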